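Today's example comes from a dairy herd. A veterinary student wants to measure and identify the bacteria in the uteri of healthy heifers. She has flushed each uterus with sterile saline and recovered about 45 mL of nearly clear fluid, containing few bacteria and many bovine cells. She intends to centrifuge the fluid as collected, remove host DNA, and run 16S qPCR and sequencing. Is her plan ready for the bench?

She should spin the fluid directly, just as she proposes. Scarce bacteria among bovine cells may remind you of raw milk, where EDTA belongs in the sample before centrifugation. Untreated milk throws down a casein clot, and loosening it afterward can leave you with roughly a third or a quarter of the signal after host depletion. But she has saline from a uterus. It contains no casein, so that reason for adding EDTA is absent.

Let us walk through her day. She centrifuges at 13,000 × g for 20 minutes at 4 °C and leaves 1 mL above the pellet. She resuspends it, spins for one minute at 16,000 × g, and retains the pellet in 100 µL.

Next comes host depletion. She adds 880 µL of quarter-strength Ringer's solution and 20 µL of proteinase K at 20 mg/mL, then holds the tube at 55 °C for 30 minutes. After five minutes at 5,000 × g, she discards the liquid. The pellet gets 10 U of DNase I in 100 µL of buffer containing magnesium for 20 minutes at 37 °C, followed by 10 minutes at 85 °C to stop the enzyme.

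Only now does she open the bacteria, with 30 minutes in lysozyme and mutanolysin, 30 minutes in proteinase K, and bead beating, before column purification. Why both enzymes and beads? Enzymes by themselves often give poor yields, and beads by themselves shortchange staphylococci and streptococci.

Her libraries get about 20 cycles in the first PCR and 10 for barcoding. If they are faint, she pools replicate reactions, since pushing the first PCR to 30 cycles skews the community.

Finally, she compares her 16S qPCR signal with unused saline carried through every step, and dilutes some templates to look for inhibition. Total DNA is a poor guide, because she has deliberately destroyed much of it.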